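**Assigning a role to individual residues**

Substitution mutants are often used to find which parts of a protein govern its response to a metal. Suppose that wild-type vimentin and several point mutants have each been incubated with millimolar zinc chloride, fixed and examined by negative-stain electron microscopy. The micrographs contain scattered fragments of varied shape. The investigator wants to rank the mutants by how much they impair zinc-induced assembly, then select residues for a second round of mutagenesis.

A ranking is meaningful only if the assay captures the main product. With zinc, that product can be bundles orders of magnitude larger than single filaments, which are poorly represented on grids. They are thought to adsorb badly or wash away, although neither has been demonstrated. A mutant that bundles well and one that cannot assemble may thus look alike.

Score the variants where they assemble. On a slide, combine 5 µL of each protein at 10 µM with an equal volume of 5 mM ZnCl₂. Leave it under a coverslip for a quarter of an hour at room temperature, without drying or washing. Record equivalent wide fields by differential interference contrast and compare fibre abundance with wild type. Repeat at lower zinc concentrations, include a zinc-only blank, and establish that the fibres contain protein by adding fluorescent vimentin.

Support the ranking by comparing pellet and supernatant after 30 minutes at 100,000 × g. Electron microscopy remains the right test of whether each mutant forms ordinary filaments in NaCl, which separates general assembly defects from altered zinc responses.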